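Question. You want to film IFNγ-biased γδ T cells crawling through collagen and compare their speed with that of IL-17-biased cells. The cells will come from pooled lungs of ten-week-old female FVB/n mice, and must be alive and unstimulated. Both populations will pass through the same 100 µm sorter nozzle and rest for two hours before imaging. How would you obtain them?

Model answer. Sorting stress could slow the cells, but the shared nozzle and rest period give neither group a handling advantage.

The harder problem is that the groups are named for cytokines that nobody will see, so a surface marker must vouch for them. A marker earns its reputation among a limited range of cells, and elsewhere it may pick out others. When rat fat stromal cells are reprogrammed toward myelin-forming cells, for example, the accepted marker O4 appears on incompletely converted cells and inflates the apparent success.

The customary choice here would be NK1.1, which favours CD27⁺, IFNγ-biased cells in C57BL/6J mice. These donors are FVB/n, where, for unknown reasons, it favours CD27⁻, IL-17-biased cells, especially the abundant lung Vγ6⁺ subset. An NK1.1⁺ sort would probably collect mostly those, and their speed would be credited to IFNγ producers.

I would therefore separate the populations by CD27 and ignore NK1.1. After gating live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes, I would set the boundary with a fluorescence-minus-one control, taking CD27⁺ cells as IFNγ-biased and CD27⁻ cells as the comparison. Since this only enriches, I would stimulate a spare aliquot of each for three hours with PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A.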